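An electrophysiologist would naturally assume that a channel giving no current three days after its mRNA enters a frog oocyte is inactive there. Yet polycystin-2, given a high dose of mRNA, produces currents at about a week, possibly because it is slow to collect in the surface membrane.

The three-day custom was built on cooperative proteins. Any waiting period calibrated on prompt performers will lump the tardy ones together with those that do nothing.

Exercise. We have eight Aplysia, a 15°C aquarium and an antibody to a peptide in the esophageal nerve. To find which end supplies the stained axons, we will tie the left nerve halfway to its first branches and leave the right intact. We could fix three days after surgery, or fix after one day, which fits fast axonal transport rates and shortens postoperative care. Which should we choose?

Solution. The shorter option takes its timing from a rapid process without establishing that this process generates the result. If something slower does, a sound experiment will be stopped while it still looks blank. Here the transport estimate stands in for the oocyte custom, and an evenly stained nerve for the silent channel. We might conclude that the tie did nothing and lose all eight preparations.

Take the three days. The interval and the signal are things you must be told, and the evidence covers just one peptide. Staining is unchanged at 24 hours and inconsistent at 48. By 72 it has weakened on the side isolated from the cell bodies, probably because those axons are degenerating, while the connected side need not brighten. Fix both nerves with the ganglion and compare each left segment with the right nerve, since looking only across the knot cannot distinguish loss from gain. Read fading on the ganglion side as a mostly peripheral origin.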